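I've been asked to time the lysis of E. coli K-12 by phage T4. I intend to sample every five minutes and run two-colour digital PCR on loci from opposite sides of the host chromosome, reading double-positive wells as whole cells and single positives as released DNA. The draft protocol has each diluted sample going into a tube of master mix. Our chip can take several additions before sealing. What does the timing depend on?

I need the phage to be the only thing breaking cells before partitioning. PCR reagents lyse gonococci, perhaps through alkalinity. If infected E. coli are vulnerable too, premixing could make lysis look early, and rushing would merely trim the exposure.

Loading cells in medium, then mix, then oil is practical for gonococci, though a speedy premix might count equally well. I'll split one infected culture and replicate both orders at matched input and time, watching for lost doubles or extra singles with premixing. For the time course, cells go in first.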